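When you image live, drug-treated spheroids, total LysoTracker Deep Red fluorescence falls with dose and closely follows ATP. LysoTrackers are usually regarded as markers of cytotoxicity, senescence and apoptosis, so you might expect a senescence-inducing drug such as MLN4924 to raise the signal. Instead, expect a half-maximal decline near 70 nM in LNCaP spheroids, and a main decline near 500 nM in VCaP.

The dye accumulates in the outer layers, complementary to caspase-3/7 staining, though whether this reflects metabolic activity isn't established. Total signal also depends on spheroid size, so a decline need not mean killing. Growth-arrested spheroids even look slightly brighter on average with low-dose MLN4924 in VCaP or etoposide in LNCaP, although this is unquantified. Keep mean and total intensity separate.

Use total Deep Red fluorescence as a live viability proxy. After treatment, stain with 20 nM dye for about 8 hours. In LNCaP, this detects an effect of 50 nM MLN4924 that total caspase signal misses.

The agreement with ATP holds in these two prostate cancer lines, with treatments of 2 days for LNCaP and 4 days for VCaP. It extends to cisplatin, docetaxel, etoposide and ARN-509, where you can expect EC50s within twofold, with two exceptions. Deep Red misses the low-dose ATP response to cisplatin in VCaP, and it responds to ARN-509 in LNCaP where ATP gives no EC50. Agreement isn't established for senescent spheroids, longer exposures, lysosome-acting drugs, other tissues or LysoTracker Red DND-99. Senescent cells do expand their lysosomes, so the usual expectation still makes sense once senescence has developed.

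Record area, roundness and caspase signal too. Roundness, for example, exposes disruption that inflates area. To separate arrest from killing, compare each EC50 with the dose at which ATP stays at its starting level, measured in spare wells. Lower values suggest arrest and higher values suggest killing. Anecdotally, though, apparent arrest with docetaxel in LNCaP at 2 days becomes lost viability by 4.

Spheroids above about 450 µm in diameter develop apoptotic cores without any drug. If these mask drug-induced caspase signal, use smaller spheroids.

Before screening, run one dose-response plate at your intended exposure time. Record total and mean Deep Red fluorescence and area, then measure ATP in the same wells. If total signal follows ATP, use it as your live proxy. If signal per unit ATP shifts with dose, choose another viability measure and test for senescence or lysosomal effects.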